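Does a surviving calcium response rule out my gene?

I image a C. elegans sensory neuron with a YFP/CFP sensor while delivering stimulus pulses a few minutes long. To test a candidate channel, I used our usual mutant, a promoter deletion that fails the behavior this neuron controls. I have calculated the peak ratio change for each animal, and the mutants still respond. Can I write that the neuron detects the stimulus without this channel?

Best answer: Your traces come from whatever channel the neuron still makes, plus any other pathways driving it. A promoter deletion can spoil behavior while leaving some function in that cell, so you need a true null beside it.

Cross the same sensor into both mutants and confirm the alleles by sequencing. Check whether the sensor's promoter needs your gene, as gcy-8 needs tax-2. If so, keep and genotype dim progeny, lengthen exposures, and record wild type at matching settings. Aim for 10–20 animals per genotype over several days, including mock switches.

Then replace the peak, which reports only the largest component. Identify the phases in wild type and calculate (Rf − R0)/R0 for each, with R0 the baseline ratio for that phase and Rf the ratio during it. This matters in AFD, where the late CO2 rise is enhanced in the promoter mutant tax-2(p694) but absent in the null tax-2(ot25), although both still respond.

Call a phase absent only if a wild-type-sized change would exceed your noise. Whatever survives in the null suggests another pathway.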